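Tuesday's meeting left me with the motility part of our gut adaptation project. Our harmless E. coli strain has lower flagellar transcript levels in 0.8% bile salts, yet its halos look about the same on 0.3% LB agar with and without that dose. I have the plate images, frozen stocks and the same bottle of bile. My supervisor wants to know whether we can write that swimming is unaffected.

Could two effects be cancelling? Bile can loosen a 0.3% gel even at 0.1%, which tends to widen halos without any gain in motility. Poorer swimmers in weaker agar might therefore look normal. I cannot calculate the bias, since the evidence amounts to qualitative observations of one preparation.

My first thought is to pre-expose mid-log cells, rinse gently and compare them promptly with untreated cells on bile-free agar. That is worth doing because everyone gets the same gel. But they might recover as they spread, leaving me another ambiguous negative.

So my priority is microscopy of cultures still in their growth broth, with and without bile. I will count the share that swim and divide each track's length by its duration.

I also need to test our bottle. I will compare timed bead sinking in warm, sterile bile gels containing 0.30% to 0.45% agar against our usual control. Then I will rerun the closest firmness match, bracketing the agar concentration in both media because pore structure could differ. I cannot write "unaffected" yet.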